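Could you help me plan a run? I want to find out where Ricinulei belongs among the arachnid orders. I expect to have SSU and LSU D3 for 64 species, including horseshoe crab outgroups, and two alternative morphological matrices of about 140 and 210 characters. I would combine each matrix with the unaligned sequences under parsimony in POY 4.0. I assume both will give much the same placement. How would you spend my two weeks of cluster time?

Prepare a structural alignment before your allocation starts. With wholly unaligned input, your two matrices can yield different alignments and different groupings of orders, probably because nucleotides get repositioned to suit the anatomy.

Fit the sequences to structural templates within each order, then across orders. Use Mfold on doubtful regions and RNAalifold for consensus folds, and look for compensatory changes to verify stems. Be thorough, because the search cannot undo mistakes in fixed sites.

Declare the reliable blocks prealigned, with gaps as a fifth state. Leave each ambiguous region free in its own fragment, keeping variable stem tips with their loops. Use equal costs and unit weight for morphology.

Spend the allocation on molecules alone, each matrix alone, and both combinations, with Bremer support. From the whole setup, expect molecular searches about nine times quicker and closer agreement between matrices, though agreement is no guarantee of truth.

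Report the constrained combined trees, and describe any placement of Ricinulei found with only one matrix as unsettled.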